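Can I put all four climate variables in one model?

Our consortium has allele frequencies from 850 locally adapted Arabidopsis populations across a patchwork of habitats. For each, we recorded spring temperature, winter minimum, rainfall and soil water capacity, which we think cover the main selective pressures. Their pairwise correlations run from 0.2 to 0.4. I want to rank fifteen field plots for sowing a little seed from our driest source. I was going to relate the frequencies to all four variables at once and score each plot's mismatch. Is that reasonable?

Yes, go ahead with the joint fit. It becomes unreliable when only a few dozen populations are available to divide effects among correlated variables. The coefficients can then be so noisy that fitting one model per variable gives better rankings, despite counting shared effects repeatedly. You have 850 populations for four modestly correlated variables, which provides ample information to tell their effects apart. There is no reason to accept that double-counting.

Standardize the environmental matrix X and transform the plot values with the same means and standard deviations. Let Y contain every SNP that passes your quality and frequency filters, and pick the number of latent factors, K, from a genetic principal component analysis. Then fit a latent factor mixed model in LEA with `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`.

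For each plot, subtract the source's four scaled values from the plot's to get d. The geometric genomic offset is dᵀBᵀBd/L, with L the SNP count. Smaller values predict better establishment, although they won't tell you what fraction of sowings will succeed.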